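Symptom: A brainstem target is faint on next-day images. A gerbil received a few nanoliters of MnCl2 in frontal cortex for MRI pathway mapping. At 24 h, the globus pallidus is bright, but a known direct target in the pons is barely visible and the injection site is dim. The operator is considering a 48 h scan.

This pattern can arise when Mn(II) arrives early and clears as the deposit empties. At roughly 5 mm/h, it travels 10 mm in two hours, so waiting longer is unlikely to help. The nearer pallidus may stay bright through supply relayed by the striatum. Scan the next animal before injection and at 30 minutes, 6 h and 24 h. Using normalized regional intensity S, calculate 100 × (S(t)/S(30 min) − 1) and look for an early pontine rise followed by decline. Confirm with a pilot, since this expectation rests on limited mouse evidence.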